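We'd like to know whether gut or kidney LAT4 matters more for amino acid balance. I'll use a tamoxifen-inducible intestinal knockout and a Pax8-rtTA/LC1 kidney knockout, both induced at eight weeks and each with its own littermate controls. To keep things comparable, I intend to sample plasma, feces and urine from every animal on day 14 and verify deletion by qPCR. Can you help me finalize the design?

The shared sampling day is what needs changing. Small intestine has almost no LAT4 protein left ten days after tamoxifen starts, whereas kidney cortex still holds about two thirds on day 14. Your qPCR would look excellent in both lines while you compared a nearly complete loss with a partial one, which could unfairly favor the gut.

Leave the intestinal arm on its short schedule. For the renal arm, put knockouts and controls on 2 mg/mL doxycycline in 2% sucrose for ten days, changing the water every two to three days. Dose again on days 28–30 and sample at five weeks from the start.

Set aside a few renal mice of each genotype to confirm depletion first. Trim away the medulla, where LAT4 disappears earlier, and use each cortex for both qPCR and a membrane immunoblot. Divide LAT4 by β-actin, then take one minus the knockout-to-control ratio. You want about 90% loss of both protein and mRNA. If protein alone falls short, look again two to three weeks later.

Finally, express each line's phenotype relative to its own age-matched controls, and compare those effects.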